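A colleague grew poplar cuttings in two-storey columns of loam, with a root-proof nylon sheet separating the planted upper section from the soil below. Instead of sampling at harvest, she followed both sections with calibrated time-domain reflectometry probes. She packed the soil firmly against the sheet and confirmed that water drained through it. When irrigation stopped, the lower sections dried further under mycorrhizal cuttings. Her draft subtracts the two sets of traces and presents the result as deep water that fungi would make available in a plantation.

The subtraction describes these columns, but the plantation claim needs another baseline. Drainage shows only that the sheet conducts when wet. During drying, even firmly packed loam can lose contact with it, restricting the upward flow a continuous profile would permit. Hyphae may just reinstate that flow. Continuous probe records share this ambiguity with harvest samples.

I recommend the following work.

1. Build replicate 5 cm tall cores without fungus at the columns' bulk density. Put the nylon horizontally through the centre of half.
2. Saturate them, fit tensiometers 1.25 cm above and below centre, and record potentials during surface evaporation. Take two weights daily.
3. Look for a greater potential difference across nylon at similar flux, over the moisture range the poplars experienced. Calculate K = q/(Δh/Δz − 1). Here q is half the volume evaporated per area per time, Δh is lower minus upper matric head, and Δz is sensor separation in the same units. Identify any extrapolation past the instruments' range.
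4. Convert each column's upper probe value to potential through the retention curve. Match it to the upper tensiometer, then convert the lower tensiometer values to water contents for cores with and without nylon.
5. Overlay both predictions on the lower probe traces. Allow for replicate variation and especially for the columns' longer distances and different drying rate.

That overlay determines the claim. Controls should track the nylon prediction. If mycorrhizal columns track the uninterrupted prediction, reconnection explains the result, and only still drier soil suggests additional supply.

She should also measure retention and conductivity on intact cores from each treatment without nylon, since the sheet may conceal structural benefits. Conductivity can differ at equal water content yet agree at equal potential, so both comparisons belong in the paper.

The mechanism is inferred from limited evidence, and sand may show no barrier. If her calibration finds none throughout the relevant range, no correction is needed.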